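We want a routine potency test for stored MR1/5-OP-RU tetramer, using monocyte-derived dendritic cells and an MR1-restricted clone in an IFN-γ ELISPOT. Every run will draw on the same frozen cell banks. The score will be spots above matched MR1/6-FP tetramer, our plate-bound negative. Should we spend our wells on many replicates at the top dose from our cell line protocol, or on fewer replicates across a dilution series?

Donor variation would be most people's first concern, but your fixed cell banks take care of it. I'd look instead at your zero, which is defined by another reagent. Whenever a supposed blank shares some of the treatment's effect, subtraction throws that part away. Nematode researchers meet this with L-glucose, an unmetabolised sugar used as an osmotic control. It can trigger the same response as ordinary glucose, so a real sugar effect gets dismissed.

Your blank has earned its reputation on plastic, with no presenting cells to take it up. If it produces spots in the new format, the score will drop, and you could discard perfectly good 5-OP-RU tetramer. Replication won't remove that bias.

Take the dilution series. With dendritic cells, high concentrations of MR1/6-FP can activate a clone that ignores it when plate-bound. This is unexplained and rests on one clone, so find out whether and where your own control turns upward. Run both tetramers at matched concentrations from well below 0.1 pM to your top dose. Use wells with dendritic cells and T cells but no reagent as background, and give 6-FP its own curve. Score potency by the half-maximal dose of 5-OP-RU tetramer, expecting roughly 0.2–1 pM, and record separately any dose at which 6-FP leaves background.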